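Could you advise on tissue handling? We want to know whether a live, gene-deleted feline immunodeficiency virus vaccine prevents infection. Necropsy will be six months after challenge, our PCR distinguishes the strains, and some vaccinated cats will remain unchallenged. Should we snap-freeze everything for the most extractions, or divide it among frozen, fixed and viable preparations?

Confusing the strains needn't concern you, given that PCR. The difficulty is judging an early event from a distant endpoint, since intervening processes can undo it. Silenced yeast chromatin, for instance, initially blocks transcription by a foreign polymerase but eventually leaks, so late readings understate the block. Your cats might suppress an infection within six months and then be scored as never infected.

That appears to happen in macaques given nef-deleted SIV, where Nef-specific T cells or Nef staining can mark PCR-negative animals. In cats it is only a suspicion, so divide the tissue and check. Test viable node cells against peptides unique to the deleted protein, and stain fixed spleen for it. Infected controls should be positive and unchallenged vaccinees negative. If so, report cats with only these traces as probable controlled infections, distinct from both viraemic and entirely negative cats.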